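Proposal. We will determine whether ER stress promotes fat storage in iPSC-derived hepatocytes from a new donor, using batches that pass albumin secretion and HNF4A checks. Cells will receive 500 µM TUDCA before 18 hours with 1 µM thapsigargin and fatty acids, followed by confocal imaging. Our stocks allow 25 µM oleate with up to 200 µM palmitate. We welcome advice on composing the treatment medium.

Review. Poor differentiation is the customary criticism of such work, but your batch checks address it.

The open choice concerns an ingredient that raises the endpoint in its own right. It is tempting to set such an ingredient wherever the response is biggest. Yet the more of the response it supplies, the smaller the proportion left to reveal the process under study.

At your top concentration, fatty acids alone are likely to provide over half the lipid, so even cancelling thapsigargin completely would leave brightly stained cells. In practice the loss of rescue is worse than that arithmetic predicts, possibly because the combined stress is too much for the chaperone. You might then describe this donor's steatosis as unrelated to ER stress.

Do not choose the medium for brightness: TUDCA can lower lipid at 0–50 µM palmitate and have no effect at 200 µM. Those limits come from a single line, so locate your own with 0, 50, 100 and 200 µM, keeping oleate at 25 µM. Give every level its own fatty-acid-only wells, alongside wells with thapsigargin, TUDCA and both. Subtract the fatty-acid-only value from the thapsigargin value to learn what the stressor contributes. Select the lowest load where that contribution is clear, and test rescue there in independent differentiations.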